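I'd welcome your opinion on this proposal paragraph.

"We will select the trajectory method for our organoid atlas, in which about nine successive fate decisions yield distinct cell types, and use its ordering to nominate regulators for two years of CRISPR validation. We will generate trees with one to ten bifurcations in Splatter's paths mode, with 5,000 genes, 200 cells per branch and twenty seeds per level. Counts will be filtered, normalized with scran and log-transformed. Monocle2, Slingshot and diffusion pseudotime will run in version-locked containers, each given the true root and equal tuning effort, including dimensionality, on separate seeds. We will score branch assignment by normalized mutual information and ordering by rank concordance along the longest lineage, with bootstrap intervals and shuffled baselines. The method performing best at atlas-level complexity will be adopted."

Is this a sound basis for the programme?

A benchmark can rank methods fairly and still choose the wrong one, so we need to examine both the contest and the data. Unequal tuning, root choice and software drift are already handled, and separate seeds protect against overfitting. Scoring order along only the longest lineage misses some errors, but branch assignment covers the wider tree reasonably well. Two hundred cells per branch is idealized, though adequate for comparison.

The deeper question is whether a tree with nine successive decisions looks like one in expression space. As I understand Splatter's paths mode, each path starts at its parent's endpoint, but its own endpoint is set by fresh expression factors applied to the shared baseline means. Changes therefore need not accumulate. Genes altered along one branch tend to return to baseline along the next, leaving a ninth-generation endpoint roughly as far from the root as a first-generation one.

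If we draw that, we get connected paths repeatedly folding back towards the same region. Distant branches become neighbours, especially after noise and dimension reduction, even though their labels describe a clean hierarchy. Differentiating organoid cells generally retain much of their lineage programme, so we could be rewarding tolerance of a simulator artefact precisely at the depth that determines our choice.

Would we notice? Shallow trees could behave well, every method could beat shuffled labels, and twenty seeds would give tight intervals around the same distortion. Falling scores with depth would simply look like increasing difficulty. I think this risk is substantial, although the implementation needs confirming in the version used.

I would add one gate before basing two years of validation on this paragraph. Generate a few deep trees and plot distances between noise-free branch endpoints against their separation along the true tree. If distance plateaus after a branch or two, switch to simulations with inherited, cumulative changes, such as PROSSTT, and apply the same check. I am fairly confident this precaution is needed.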